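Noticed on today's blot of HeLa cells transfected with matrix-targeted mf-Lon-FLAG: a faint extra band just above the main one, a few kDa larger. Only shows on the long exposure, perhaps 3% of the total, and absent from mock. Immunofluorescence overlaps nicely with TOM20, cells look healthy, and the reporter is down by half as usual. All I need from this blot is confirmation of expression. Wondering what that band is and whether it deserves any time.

That is most likely mf-Lon precursor that still carries its mitochondrial targeting sequence, and it doesn't deserve any more time. Presequences typically add a few kDa and are cleaved on import, so the size fits, and its absence from mock ties it to your construct.

A trace of precursor is common after transient transfection, because the highest-expressing cells can make protein faster than they import it. With roughly 97% in the main band, good TOM20 overlap and the usual reporter knockdown, you have your confirmation of expression.

Use the shorter, unsaturated exposure, keep the long one with the raw data, and label the band as presumed precursor if you show it. I would only revisit it if it became a substantial fraction of the signal or you saw diffuse cytosolic FLAG staining, in which case try half as much plasmid.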